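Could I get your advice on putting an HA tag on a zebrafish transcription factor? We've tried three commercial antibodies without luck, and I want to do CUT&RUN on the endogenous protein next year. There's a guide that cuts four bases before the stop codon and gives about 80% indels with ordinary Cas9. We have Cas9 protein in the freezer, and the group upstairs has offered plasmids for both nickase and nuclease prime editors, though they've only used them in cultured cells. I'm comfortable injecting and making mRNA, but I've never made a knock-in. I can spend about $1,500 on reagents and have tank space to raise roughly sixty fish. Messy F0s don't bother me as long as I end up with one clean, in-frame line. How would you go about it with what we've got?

I'd use your Cas9 protein and that guide with a single-stranded oligo donor. The cut is almost ideally placed, and HA is only 27 bases, so it fits on an inexpensive oligo.

- Sequence the locus in your breeders first. Design a donor with a short linker and HA immediately before the stop, homology arms of about 40 to 50 bases, and two phosphorothioate bonds at each end. Add silent changes if the insertion doesn't destroy the target. Order both strands to test separately.
- Inject about 1 nl into the cell at the one-cell stage, starting with roughly 5 µM Cas9 RNP and 1 µM donor. Lower the donor if embryos are deformed.
- Test about 24 embryos per condition with a tag primer and a primer outside the arm. Sequence flanking amplicons too, because many PCR positives will be imperfect. I'd raise fish once several embryos show a few percent exact reads.
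- Raise about forty F0s, keeping twenty places for F1s. Prescreening larval fin clips helps you spend that space on the best candidates.
- Outcross the F0s and screen about 100 embryos each in pools of ten, since transmission is often only a few percent. Sequence the whole insert and beyond both arms in F1s.

Oligos, guide and a modest amount of sequencing should fit your budget. Allow six to eight months for adult heterozygotes, and another three for homozygotes.

If neither donor gives exact insertions, try the nuclease prime editor. Include about 13 bases of downstream homology in the template, since annealing tends to give more exact insertions than end joining alone. It can handle an HA-sized insert and you can try it as mRNA, but it's my second choice because longer inserts may need purified editor protein and the extended synthetic guide is expensive. I'd skip the nickase at this insert size.

Before ordering, check that the C terminus is shared by the isoforms you care about and isn't a conserved functional motif. If either is a problem, tag the N terminus. For a scarce factor, 3xHA may improve signal, though clean insertion is harder. Finally, confirm nuclear HA staining and healthy homozygotes, and keep untagged siblings as your CUT&RUN control.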